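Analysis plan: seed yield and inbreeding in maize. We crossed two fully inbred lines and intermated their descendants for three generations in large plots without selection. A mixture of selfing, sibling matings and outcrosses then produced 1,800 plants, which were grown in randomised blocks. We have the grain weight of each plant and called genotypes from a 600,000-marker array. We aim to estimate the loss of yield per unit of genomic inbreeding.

A hasty slope from the usual frequency-based coefficient, F_UNI, would understate the loss if rare recessive alleles caused it. That appears to happen in outbred humans, where chance homozygosity at common markers adds noise. The slope then shrinks to about var(F_ROH)/var(F_UNI) of that from F_ROH, the genome fraction in homozygous runs over 1.5 Mb.

Our plants, however, descend from two inbred lines. Apart from new mutations, every segregating allele, harmful or otherwise, began at a frequency of one half and should still be common. The markers track such alleles well, so we will use F_UNI as usual.

We will remove monomorphic markers and poorly called markers or plants, run PLINK `--ibc`, and take Fhat3. Grain weight will be regressed on this coefficient with block effects and a genomic relationship term. We will report the slope with its 95% confidence interval.

Evidence on the best estimator is mixed, so the analyst should confirm that marker frequencies centre on one half and that yield changes roughly linearly across inbreeding bins.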